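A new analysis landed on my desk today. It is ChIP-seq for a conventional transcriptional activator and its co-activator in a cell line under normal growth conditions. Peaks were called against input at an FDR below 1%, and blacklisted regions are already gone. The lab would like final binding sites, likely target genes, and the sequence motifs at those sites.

Even at this FDR, a quarter or more of the peaks for proteins like these can sit in closed chromatin, and those peaks largely fail independent testing. They are mostly distal, so if I accept everything I will report false enhancers with false targets. My main job is to require accessibility.

First I need DNase-sensitive regions. If this line has no map, primary cells of the same lineage will do, and ATAC-seq is a plausible fallback. Neither protein is a pioneer or a heterochromatin component, and no treatment has remodeled the chromatin, so the requirement makes sense.

I will reduce every peak to its most enriched 250 bp and retain it only if that window directly overlaps an open region. Both proteins get identical treatment, and the rejects go into their own file.

Next come my checks. The overlap should far exceed that of 1,000 size-matched random sets drawn from input read positions. I will count losses separately for peaks centered within 500 bp of a transcription start site and for the remainder. If most peaks disappear, I should question the antibody or the map.

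I will ask for qPCR in two independent ChIPs on 10 to 15 random regions from each of three groups: retained, rejected, and open without a peak. The last group tests whether openness alone produces signal. Bound means that input-normalized signal is at least twice the mean of two negative control regions. Only retained peaks should commonly pass.

Rejects should also have clearly fewer motifs, active histone marks, and partner overlaps. If they look like the keepers or often validate, I will rethink the map or the filter. Some real sites will be lost, and the benefit is less established for deep, replicate-filtered data.

Then I can assign targets from the retained sites and search promoter and distal sequences separately, since motif variants may differ.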